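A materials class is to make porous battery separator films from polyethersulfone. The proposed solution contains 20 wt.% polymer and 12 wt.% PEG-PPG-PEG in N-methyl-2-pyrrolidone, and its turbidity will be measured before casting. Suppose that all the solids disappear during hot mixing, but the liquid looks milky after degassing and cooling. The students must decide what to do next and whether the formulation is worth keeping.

Question 1. The usual response is more heat, but that can sustain cloudiness. Why might it fail here?

Some polymer mixtures demix when warmed. A related one, 20 wt.% Ultrason P3010 polyphenylsulfone with 10–15 wt.% Pluronic F127 in the same solvent, stays cloudy on heating but clears after chilling and returning to room temperature. Polyethersulfone is a different polymer, so this is a reason to check.

Question 2. How should the students check?

With all heating complete, they should seal two samples. One stays on the bench. The other goes to about −16 °C, initially overnight, and then returns to 20–25 °C closed and unheated. They should track turbidity in both for several days, trying a longer chill if needed.

Question 3. Suppose only the chilled sample clears. What should they do?

Resting is evidently insufficient, and the clarity may not last. They should keep the formulation, chill the main batch in the same way, and cast it promptly once it is clear at room temperature, without warming it again.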